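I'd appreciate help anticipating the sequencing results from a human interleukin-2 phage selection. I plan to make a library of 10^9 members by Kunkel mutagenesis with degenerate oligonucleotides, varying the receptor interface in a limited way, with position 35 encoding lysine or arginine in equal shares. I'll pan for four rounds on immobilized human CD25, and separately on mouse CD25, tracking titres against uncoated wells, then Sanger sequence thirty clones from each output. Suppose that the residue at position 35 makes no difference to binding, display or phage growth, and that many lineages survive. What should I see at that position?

If position 35 is neutral, panning should on average preserve its starting proportions. A residue could hitchhike with a winning sequence elsewhere, but that requires a few clones to dominate, and you are supposing that many lineages survive.

Synthesis or polymerase errors could introduce other residues, but they would need to reach several percent at this one codon to appear regularly among thirty clones. They are typically well below one percent, and a neutral error has no way to become enriched. Lysine and arginine can also be encoded by a single mixed base, as in ARA, without specifying any third residue.

Unmutated Kunkel template is a more plausible source of skew, since wild-type IL-2 has lysine at 35 and binds CD25. A stop-containing template prevents that, and otherwise you can recognise fully parental sequences and count them separately.

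You should therefore see both residues in roughly equal numbers, about fifteen of each, in both the human and mouse outputs. Anything from ten to twenty lysines out of thirty is ordinary sampling, covering about 95% of outcomes, and the two selections may lean in opposite directions by chance. Each residue should occur in varied sequence backgrounds, with other residues absent or limited to a rare stray, even as titres rise over the uncoated wells.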